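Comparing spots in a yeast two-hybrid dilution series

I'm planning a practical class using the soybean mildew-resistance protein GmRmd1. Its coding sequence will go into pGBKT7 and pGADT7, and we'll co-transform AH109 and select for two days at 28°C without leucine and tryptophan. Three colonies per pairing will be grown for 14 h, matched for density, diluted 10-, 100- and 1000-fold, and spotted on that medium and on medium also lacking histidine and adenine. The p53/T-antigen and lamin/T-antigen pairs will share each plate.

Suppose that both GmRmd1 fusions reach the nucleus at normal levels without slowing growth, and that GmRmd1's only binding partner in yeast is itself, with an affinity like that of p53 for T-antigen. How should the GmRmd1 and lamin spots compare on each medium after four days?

I'll start with what each plate measures. Medium lacking leucine and tryptophan selects only for the two plasmids, so density-matched cultures with no growth penalty should look alike. Removing histidine and adenine also demands that Gal4 activity be reconstituted at two reporters, which lamin and T-antigen cannot do.

Could a GmRmd1 fusion switch on those reporters alone? The bait would have to recruit yeast transcription machinery, or the prey would have to find the reporter promoters, strongly enough to satisfy the stringent adenine selection. With GmRmd1 binding only itself, neither has an evident route. Pairing each fusion with the opposite empty vector would demonstrate this to the class, but it doesn't alter my prediction.

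I also wonder whether bait-bait and prey-prey pairing would use up the protein. They will take a share, especially as the Gal4 DNA-binding domain holds baits together. However, productive complexes would have to become scarce to prevent growth over four days. With normal nuclear levels and this affinity, somewhat weaker growth is much likelier than none.

So I expect GmRmd1 and lamin spots to grow equally on medium lacking leucine and tryptophan, thinning in step with dilution. On medium also lacking histidine and adenine, GmRmd1 should grow through most or all of the series, resembling p53/T-antigen or falling a little short of it. Lamin should show no real growth, at most a faint film of deposited cells in the densest spot.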